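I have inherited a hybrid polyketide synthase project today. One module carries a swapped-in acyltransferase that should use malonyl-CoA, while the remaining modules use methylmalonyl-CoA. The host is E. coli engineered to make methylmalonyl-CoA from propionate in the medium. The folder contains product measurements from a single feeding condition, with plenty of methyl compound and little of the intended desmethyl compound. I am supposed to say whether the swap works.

What did this enzyme have to choose from? The feed boosts methylmalonyl-CoA, but malonyl-CoA goes into fatty acids and dwindles in stationary phase. Roughly, desmethyl/methyl equals module selectivity times [malonyl-CoA]/[methylmalonyl-CoA]. One condition cannot separate those factors, so my answer today is "undetermined".

I need to raise malonyl-CoA, which could move the ratio a hundredfold or more. Simply adding malonate will do little, so I will give the host the importer MatC and the ligase MatB from Rhizobium trifolii.

I will grow both hosts in rich defined medium to OD600 0.6, cool them to 18 °C, and add 0.1 mM IPTG and 20 mM propionate. Each will then run for six days with and without 20 mm neutralized sodium malonate.

My verdict will come from the fully supplemented culture. I want the desmethyl titre itself to climb, since losing methyl product would also improve the ratio. I cannot assume every domain responds strongly. If little changes, I will check by LC-MS that malonyl-CoA increased, and only then consider folding or ketosynthase gatekeeping.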